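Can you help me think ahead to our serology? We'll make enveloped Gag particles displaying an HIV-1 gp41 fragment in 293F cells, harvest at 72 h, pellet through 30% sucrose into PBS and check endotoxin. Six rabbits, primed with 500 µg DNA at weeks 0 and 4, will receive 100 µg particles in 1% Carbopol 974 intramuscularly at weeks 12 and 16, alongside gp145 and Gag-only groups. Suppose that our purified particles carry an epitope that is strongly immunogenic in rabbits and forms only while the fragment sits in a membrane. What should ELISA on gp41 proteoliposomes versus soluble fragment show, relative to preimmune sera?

Your epitope needs its membrane to survive until B cells encounter it, so the formulation is the first thing to consider. Pelleting through sucrose into PBS normally preserves Gag particle envelopes. Carbopol is an aqueous, crosslinked polyacrylic acid gel, with no oil or detergent to extract lipids. Unneutralized polymer is acidic enough to cause trouble, but at the near-neutral pH normally used for injection, wholesale membrane disruption is unlikely. The DNA primes should also present the fragment in the rabbits' own membranes.

The particles will also raise antibodies to 293F proteins and possibly lipids. These would matter if your proteoliposomes shared those components, but purified fragment in synthetic lipids should offer little to bind. Gag-only sera and empty liposomes will measure that background.

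Expect proteoliposome binding well above preimmune levels, strongest after the particle boosts, and weaker binding to the soluble fragment. The soluble signal may still be positive, because the rabbits can also respond to membrane-independent epitopes. Gag-only sera should stay near baseline, while gp145 sera may recognize both antigens. Keep Tween out of the proteoliposome washes and diluents. Because the two antigens coat differently, the clearest confirmation is proteoliposome binding that persists after absorption with excess soluble fragment.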